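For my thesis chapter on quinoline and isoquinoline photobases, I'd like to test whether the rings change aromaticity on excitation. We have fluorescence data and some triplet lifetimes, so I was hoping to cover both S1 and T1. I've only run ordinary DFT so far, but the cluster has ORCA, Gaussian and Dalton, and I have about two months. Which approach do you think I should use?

I'd use unrestricted DFT for T1 and CASSCF in Dalton for S1. Photobasicity is normally an S1 property, so T1 can't stand in for it, and standard TD-DFT in Gaussian or ORCA won't give excited-state NICS.

- Spend two weeks on S0 and T1 for both bases and their protonated forms. Optimize with B3LYP/6-311+G(d,p), check wavefunction stability, and calculate NICS(1)zz for each ring.
- Use the next two for S1 optimizations with TD-CAM-B3LYP and a solvent model. Inspect the natural transition orbitals and compare emission energies with your fluorescence, because nπ* and two ππ* states lie close together and can swap order.
- Give three weeks to CASSCF NICS on the parent compounds, using 6-31+G(d) and ten electrons in ten π orbitals. Add the nitrogen lone pair for nπ* states. Recalculate S0 and T1 this way for a fair comparison, and practice first on published S1 benzene values.

That leaves a week spare. Trust trends more than magnitudes, since CASSCF omits dynamic correlation and can misorder the ππ* states. Unrestricted B3LYP tends to exaggerate T1 antiaromaticity in naphthalene and may do so in your rings too, so check modestly positive values against CASSCF before calling them antiaromatic.

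If Dalton isn't working by week six, use HOMA from your geometries and a multicenter index such as MCI from the excited-state densities. That's also the better route for many derivatives, and a useful cross-check on NICS.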